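A summary of parts that behave differently can conceal what any one of them does.

Mice choosing between two sides tend to switch after an error while attentive. During lapses they keep picking one side and make many mistakes. Pooling all trials can therefore suggest that they repeat errors, until the two states are analysed separately.

People watching their own hand and a rubber one being brushed can feel touch on both and ownership of both. A wrong-sided rubber hand weakens ownership while barely affecting touch, so averaging the two ratings can hide the effect.

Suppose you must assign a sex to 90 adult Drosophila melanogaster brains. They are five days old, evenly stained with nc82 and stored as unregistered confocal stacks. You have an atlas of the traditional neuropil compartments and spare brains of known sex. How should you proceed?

Atlas compartments also bundle unlike parts, letting the unchanged ones mute the rest.

| Case | Informative part | Merged with |
|---|---|---|
| Mice | Attentive trials | Lapses |
| Hands | Ownership | Touch |
| Brains | Male-enlarged patches | Surrounding neuropil |

Here the difference shrinks, as with the hands, without reversing. You would dismiss the protocerebrum as uninformative and settle for the weaker evidence of the antennal lobe glomeruli.

Unlike mouse attention, the patches need no statistical model to detect, because they are visible in raw slices. Learn them from the spare brains at matching depths. Start with the ring surrounding the mushroom body peduncle, the arch over the central complex and the lateral junction between them. Then examine the pars intercerebralis region. All are larger in males. Confirm your skill blind on fresh known brains, expecting almost no errors, and then score the 90.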